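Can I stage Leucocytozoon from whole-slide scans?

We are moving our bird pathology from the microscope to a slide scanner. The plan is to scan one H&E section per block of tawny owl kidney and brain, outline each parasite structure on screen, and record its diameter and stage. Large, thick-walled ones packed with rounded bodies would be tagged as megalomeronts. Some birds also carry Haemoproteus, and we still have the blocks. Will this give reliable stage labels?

Best answer: Only where the scan shows a central body, the enlarged host cell nucleus. Without one, you could be outlining a blood vessel filled with parasites. Take those structures back to the block.

1. For coinfected birds, hybridize separate sections with genus-specific probes, since Haemoproteus megalomeronts are also thick-walled and have no central body. Positive controls should label, and the structure should react with one probe. This gives the genus but not the stage.
2. Stain an adjacent section for smooth muscle actin. Use clone 1A4 at 1:500 after retrieval in pH 6.0 citrate for 20 minutes at 97 °C, and confirm that normal vessels label. Align the scans and score the structure's wall and encircling layers, excluding neighboring capillaries.
3. Zoom in for a flat to cuboidal lining, luminal erythrocytes and protrusions resembling branches. Weigh these together with the stain, because ruptured megalomeronts can hold blood and the actin staining of true megalomeronts is unsettled.
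4. Cut and scan further H&E levels. Refocusing cannot reveal a nucleus that is still in the block.

Why would a vessel pass for a megalomeront? Its thick eosinophilic wall looks like a capsule, and the grape-like bodies inside look like cytomeres. The absent central body then gets blamed on the plane of section. Those bodies appear to be separate meronts, though a fragmented megalomeront within the vessel remains possible. The pattern is known for lineage lSTAL5 in very few tawny owls, mainly from morphology in brain and with actin support from a lone kidney cluster.

Tag a structure as a megalomeront if you find a central body within one enlarged host cell. Tag a Leucocytozoon structure as an intravascular cluster consistent with meronts if it has actin-positive cells in or around its wall, shows a lining, blood or branches, and encloses no central body. Describe the rest and leave them unstaged.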